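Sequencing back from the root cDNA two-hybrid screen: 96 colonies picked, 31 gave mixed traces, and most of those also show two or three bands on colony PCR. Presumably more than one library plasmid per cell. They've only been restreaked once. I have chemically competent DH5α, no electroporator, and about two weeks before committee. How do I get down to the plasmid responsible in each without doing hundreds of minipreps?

I'd let the yeast sort them out: restreak under selection, and in parallel test the individual PCR bands by gap repair, which needs no minipreps.

Today, streak all 31 to single colonies on your screening medium, which keeps the responsible plasmid while allowing passengers to be lost. After three or four days, PCR two or three colonies each and sequence any single bands. Restreak the rest once more. Meanwhile:

- Cut out and sequence the bands you already have. Compare them with your 65 clean reads, since a gene that also turned up alone is the likely culprit. Set aside backwards inserts and obvious junk.
- Reamplify the remaining candidates with a proofreading polymerase, using vector primers that leave at least 30 to 40 bp of overlap with each end of the linearized prey vector.
- Cotransform about 200 ng of each product with 50 to 100 ng of cut vector into yeast carrying the bait, and separately into yeast carrying empty bait vector. Include a control without insert.
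- Plate on -Leu/-Trp, then spot several colonies on selection. The insert giving growth only with your bait is the hit. Allow about eight days from transformation.

For stubborn cases, including mixed traces from a single band, rescue into DH5α. Chemical cells work if they're around 10^8 cfu/µg or better. Break the yeast with Zymolyase or glass beads, purify on a miniprep column, and transform 5 µl into 50 to 100 µl of cells. Plate everything on the prey's antibiotic (ampicillin for pGADT7, which excludes pGBKT7). Colony PCR eight transformants, using a HaeIII digest to distinguish similar sizes, then miniprep and retest just one of each type.

Start retesting your best clean hits now too, so you have confirmed interactions for committee even if a few mixed clones remain unresolved.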